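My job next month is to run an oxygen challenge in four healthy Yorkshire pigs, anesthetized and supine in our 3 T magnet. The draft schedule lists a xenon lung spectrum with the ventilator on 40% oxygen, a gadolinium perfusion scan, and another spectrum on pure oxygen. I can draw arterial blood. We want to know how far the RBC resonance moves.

I should budget for a drop of about 2 ppm, from around 209 to 207. Full arterial saturation would have led me to predict no movement, and human blood would have suggested a rise, but neither predicts pigs correctly.

The schedule needs changing. The cause of the drop is unresolved, and our draft changes oxygen, anesthesia time and gadolinium exposure together. I'll move perfusion to the end and insert a return to 40% before it. I'll allow 20 minutes ahead of each of the first two spectra, measure PaO₂ before all three, and hold the third until PaO₂ regains its starting value. Inflation stays identical.

Alongside gas-referenced shifts I'll tabulate RBC minus membrane, which cancels drift. With the whole-lung membrane line near 197 ppm, I'm looking for roughly 12, then 10, then 12.

No narrowing despite higher PaO₂ would send me to the regional maps and rule out using my planning numbers. Narrowing without recovery would have me investigate elapsed time or lung changes. If it reverses, I'll add randomly ordered intermediate oxygen levels and calibrate our pigs against PaO₂.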